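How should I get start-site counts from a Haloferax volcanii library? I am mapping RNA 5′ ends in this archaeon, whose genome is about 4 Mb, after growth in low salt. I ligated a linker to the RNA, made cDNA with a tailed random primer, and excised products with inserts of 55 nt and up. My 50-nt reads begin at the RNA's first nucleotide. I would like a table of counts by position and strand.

Best answer: Before aligning, search the reads for the 3′ adapter, including your primer's tail, which default quality reports can miss. Short inserts get past gel selection. Even with your cut, about half the reads could run into adapter, and an end-to-end aligner would reject most of those.

Trim the 3′ side only, note each insert's length, and align trimmed and untrimmed reads end-to-end. For the failures, try an exact match of the 5′ prefix, dropping one base from its far end until it matches. Stop around 14–16 nt. Chance matches number about 2G/4^k for genome size G and prefix length k, or 0.03 at 14 nt for you. Shuffled reads will show whether that floor is high enough.

Tally first bases by strand, giving 1/n to each of n equally good locations, and keep a unique-only tally too. Use separate columns for full-length reads, short inserts followed by adapter, and other rescued prefixes, because short and long inserts can come from different loci.

If adapter proves rare and almost everything aligns whole, skip the rescue.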